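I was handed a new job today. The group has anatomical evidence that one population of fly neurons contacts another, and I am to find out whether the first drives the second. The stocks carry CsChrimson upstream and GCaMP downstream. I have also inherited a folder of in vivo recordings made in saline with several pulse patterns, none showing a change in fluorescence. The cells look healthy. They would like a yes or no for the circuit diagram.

Most people would turn up the light, try another pattern, and then write "no." But the brain is intact, and inhibition could be holding the target down however well I drive its input. Even a response in another known target, which I should check, would only prove that the stimulation works. I need a condition with inhibition blocked.

I'll image the dendrites at the contact and score axons separately, since an effect may be convincing only in the dendrites. First comes a baseline in carbogenated saline, with 10 ms red pulses at 40 Hz for 5 s, given four times, 20 s apart.

If that is flat, I'll take the step that matters most: 15 minutes in 150 µM picrotoxin and 50 µM CGP54626, followed by the same trains with the drugs still on. Picrotoxin covers GABA-A receptors and glutamate-gated chloride channels, and CGP54626 covers GABA-B. I'll also run the mixture with 300 µM picrotoxin, which may give a bigger signal. The doses rest on a single connection, so mine may differ. I must check the upstream transmitter beforehand, because this won't work if my synapse uses those receptors. Tetrodotoxin and excitatory antagonists can wait until there is something to block.

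The drugs will make even unconnected cells active. My no-retinal or no-driver flies therefore get the same bath, as do flies lacking the contact if we have any. Only events tied to the light count.

I'll use ΔF/F = (F − F0)/F0, with F0 averaged from 10 s to 0.2 s before onset, and integrate from onset to 1 s past offset, relative to the last prestimulus second. I want one trial average per fly, about 10-20 flies per group, and sexes and mating states kept apart. Then I'll run Holm-corrected Mann-Whitney tests.

I'll show both conditions. A drug-dependent response would support a suppressed pathway without proving it monosynaptic, locating the inhibition or showing state gating. If nothing appears, my answer is "unresolved."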